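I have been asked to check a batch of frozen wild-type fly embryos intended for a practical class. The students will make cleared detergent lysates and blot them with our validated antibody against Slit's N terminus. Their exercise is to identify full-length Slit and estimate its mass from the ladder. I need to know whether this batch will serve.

The standard approach is one lysate and one antibody, and it can mislead when a missing fragment is used to judge cleavage. In certain fly embryo extracts, Slit-C is hardly ever visible although Slit has been cut. That varies from lab to lab, so for a processing question I would check our preparation with antibodies to both ends, looking around 40 and 80 kDa.

The class, however, only needs full-length Slit. That form shows up readily even in extracts where Slit-C does not, and nothing in the exercise depends on a fragment.

I will therefore lyse one aliquot just as the students will, clear it and run it on a gel suited to large proteins, with a high-range ladder. I will stain the membrane to confirm transfer and then probe with the N-terminal antibody. The handout should mention that this antibody also sees the smaller Slit-N, so that everyone measures the upper band. If that band is clear, I will release the batch for teaching.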